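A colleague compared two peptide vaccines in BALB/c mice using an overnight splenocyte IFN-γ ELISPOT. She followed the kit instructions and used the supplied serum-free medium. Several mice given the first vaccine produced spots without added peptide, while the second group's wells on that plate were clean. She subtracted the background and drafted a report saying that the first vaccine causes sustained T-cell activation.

Her conclusion is premature, because the medium itself may stimulate cells primed by just one vaccine. The clean group cannot exclude that. She should retest every mouse's cells side by side in kit medium and base RPMI without serum or added protein, which supports this assay for 24 hours. Both need no-peptide, irrelevant-peptide and matching-peptide wells. If background returns only in kit medium, while matching-peptide minus no-peptide counts survive in RPMI, she should report medium-dependent background and use RPMI throughout. Until then, the spots do not establish activation in the mice.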